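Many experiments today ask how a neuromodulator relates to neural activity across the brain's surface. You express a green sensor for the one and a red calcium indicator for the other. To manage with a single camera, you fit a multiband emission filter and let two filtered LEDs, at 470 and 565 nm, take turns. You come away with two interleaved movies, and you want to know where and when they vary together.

Put a 450-nm longpass in front of the 565-nm LED before you trust either movie. Phosphor-converted LEDs of that color also give off light near 425 nm, which a narrow excitation filter may let through. Your green sensor absorbs it, and the camera counts the resulting glow as red. Calcium responses shrink, correlations can grow, and the familiar red-from-green subtraction leaves those red frames contaminated.

The size is uncertain, so test a green-only specimen with and without the longpass. If it darkens beyond ordinary filter loss, redo the affected recordings before interpreting or unmixing them.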